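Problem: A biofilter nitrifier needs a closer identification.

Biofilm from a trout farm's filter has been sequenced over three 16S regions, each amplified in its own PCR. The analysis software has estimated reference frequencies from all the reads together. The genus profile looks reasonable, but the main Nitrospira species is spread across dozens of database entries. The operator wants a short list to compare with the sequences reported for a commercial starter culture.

Reconstruct the community from each region alone as well as from all three together, and compare how tightly the four runs resolve this species. The joint model does not simply keep references common to all regions. It fits read counts, assuming equal contributions wherever a reference amplifies. Excess reads from a favored PCR can therefore be assigned to additional references, and sequencing errors can recruit near-identical ones. Expect an average benefit, but perhaps a third or more of species may do better with one region. That estimate rests on thin evidence, and using more regions can bring much larger gains, so measure it for your target.

1. Build the database for your primers and read length, permitting two mismatches per primer.
2. Remove reads below 0.01% of their region's total. Drop references that match a region's primers perfectly yet have no reads there. Check depth, because a shallow library can eliminate a rare organism that is really present.
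3. Run all four reconstructions on the whole community with the same settings.
4. In each output, find every group of indistinguishable references assigned to the target species. Keep the minor groups, since errors or divergent gene copies can spread one organism over several.
5. Divide each group's frequency equally among its members, then divide by the species total to obtain proportions p.
6. Compute ambiguity as exp(−Σ p ln p). This is an effective candidate count, so four equally weighted references score 4.
7. Adopt the lowest-scoring run's candidates provisionally, and report all four scores.

If a single region wins, compare the Nitrospira read counts across regions and look for joint-run additions that amplify in just one. A narrow list can still be wrong, and selecting it is not a validated rule. Before making the starter comparison, check the candidates against the other regions' reads and, should an isolate be available, its full-length Sanger sequence. No run can recover a sequence that the database lacks.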